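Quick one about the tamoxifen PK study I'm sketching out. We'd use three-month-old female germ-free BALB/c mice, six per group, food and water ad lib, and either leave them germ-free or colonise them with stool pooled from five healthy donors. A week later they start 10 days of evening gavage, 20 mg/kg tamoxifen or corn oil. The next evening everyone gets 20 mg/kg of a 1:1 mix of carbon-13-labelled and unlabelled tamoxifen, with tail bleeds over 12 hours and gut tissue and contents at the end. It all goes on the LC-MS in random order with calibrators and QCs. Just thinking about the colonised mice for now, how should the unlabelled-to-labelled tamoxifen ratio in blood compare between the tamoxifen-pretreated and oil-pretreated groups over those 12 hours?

Carbon-13 tamoxifen is absorbed and cleared essentially like the unlabelled drug, so the final dose contributes equally to both signals. Any excess of unlabelled drug is left over from pretreatment. With a half-life in mice of very roughly 6 to 12 hours and extensive tissue storage, some should remain 24 hours after the last dose.

Ten days of gavage could stress the mice enough to alter absorption or clearance a little, but both groups are gavaged, and both isotopic forms share the same mouse. That can't create an unlabelled excess in the oil group or reverse the comparison.

So the oil-pretreated mice should sit at about 1:1 throughout, and the tamoxifen-pretreated mice should run above that. Their ratio will be highest at the earliest bleeds, when little labelled drug has arrived, then fall as the new dose is absorbed. It should level off somewhat above 1, because old and new drug are then cleared together. Subtracting labelled from unlabelled concentration at each bleed gives you the carryover.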